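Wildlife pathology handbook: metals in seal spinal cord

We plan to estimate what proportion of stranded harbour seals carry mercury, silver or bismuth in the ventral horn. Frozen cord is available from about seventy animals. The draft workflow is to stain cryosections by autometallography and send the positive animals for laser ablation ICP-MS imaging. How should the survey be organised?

In this draft, the stain decides which animals are mapped, although the aim is to count all carriers. In paraffin sections of adult human locus ceruleus, roughly half or more of stain-negative cases map one of these metals, most often silver, and some stained cases map none. That rate cannot be assumed for frozen seal cord, so treat undercounting as a risk to check.

1. Cut adjacent sections, find the ventral horn on the stained one, and map the same side on its neighbour. This keeps the sampled anatomy comparable.
2. Put about six stain-negative animals in the first ablation run, since mapping positives alone cannot reveal misses.
3. Include a known positive control to show that detection works. Add a processing blank and acquire both silver-107 and silver-109, because contamination or interference could add silver signal.
4. Inspect those six maps. Signal that follows the anatomy and exceeds the blank, with the natural isotope ratio for silver, means that the stain misses metal. Signal in the blank, only at edges or with the wrong ratio suggests artefact, which should be resolved before scoring.
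5. If all six are negative and the control works, take this as suggesting that fewer than half of unstained animals would map positive. Do not score the others as metal-free, because rarer misses remain possible.
6. Where both methods are positive, list the mapped metals as candidates. Even with silver alone on the map, grains could hold mercury below the mapping limit. Before calling them silver, remove silver from an adjacent section with potassium cyanide, under cyanide safety procedures, and stain again. Loss of grains supports silver, while persistence points to mercury or bismuth.
7. For the prevalence estimate, apply both methods to every included animal, and report how many are positive by both, by stain only, by map only and by neither.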